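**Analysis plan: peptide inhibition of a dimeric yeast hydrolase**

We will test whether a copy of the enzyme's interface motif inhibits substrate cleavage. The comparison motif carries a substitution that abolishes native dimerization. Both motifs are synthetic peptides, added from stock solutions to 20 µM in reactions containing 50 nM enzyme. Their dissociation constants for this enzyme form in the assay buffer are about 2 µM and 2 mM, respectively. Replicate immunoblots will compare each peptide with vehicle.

Rejecting the point mutant as a hidden inhibitor would discard a sound control. That concern arises when a motif is fused beside its binding site, where an effective concentration in the millimolar range can compensate for weak affinity. A scrambled motif is then safer. Our peptides are free in solution, so the enzyme encounters only the concentration we add.

Ignoring competition from dimerization, the unoccupied fraction is 1/(1 + C/K), where C is peptide concentration and K is its dissociation constant. At 20 µM, the native peptide could occupy about 90% of sites and the mutant about 1%. We will therefore keep the point mutant as the negative control.

We will quantify the cleaved fraction in each lane within the linear detection range, normalize it to vehicle on the same blot, and report means and confidence intervals across independent reactions. We will call inhibition specific if the native peptide reduces cleavage while the mutant remains comparable to vehicle. That outcome would implicate the interface, although it would not by itself identify the partner being excluded.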